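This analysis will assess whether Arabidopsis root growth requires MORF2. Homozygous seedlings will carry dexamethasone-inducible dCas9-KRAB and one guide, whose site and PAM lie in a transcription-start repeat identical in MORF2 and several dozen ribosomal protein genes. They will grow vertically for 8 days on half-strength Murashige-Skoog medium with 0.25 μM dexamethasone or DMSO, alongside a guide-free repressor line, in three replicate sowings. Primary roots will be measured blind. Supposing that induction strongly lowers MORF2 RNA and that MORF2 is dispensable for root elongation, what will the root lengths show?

I picture a cell in the root meristem as the seed germinates. Dexamethasone arrives, the repressor accumulates over hours, and the guide takes it to every accessible matching site. MORF2 is silenced, which by assumption costs me no growth. But the same sequence and PAM sit at the transcription starts of several dozen ribosomal protein genes, and the repressor cannot tell them apart. Since it works strongly at MORF2, I expect it to repress many of those too.

At first I manage on existing ribosomes, but each division dilutes them, and new ones need a full set of proteins. Could paralogues cover the shortfall? They might for some genes, but losing even one ribosomal protein gene often shortens Arabidopsis roots, and here dozens are targeted for eight days. My translation slows, I divide less often, and fewer cells enter the elongation zone. My counterpart in the guide-free line escapes all this, so that control cannot expose the problem.

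I expect clearly shorter roots in the induced guide line than in its DMSO control or the guide-free line, even though MORF2 is dispensable, falsely suggesting a requirement. I would switch to two guides unique to MORF2, outside the repeat, and check that ribosomal protein transcripts stay unchanged. Guide-resistant MORF2 should fail to rescue the present line.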